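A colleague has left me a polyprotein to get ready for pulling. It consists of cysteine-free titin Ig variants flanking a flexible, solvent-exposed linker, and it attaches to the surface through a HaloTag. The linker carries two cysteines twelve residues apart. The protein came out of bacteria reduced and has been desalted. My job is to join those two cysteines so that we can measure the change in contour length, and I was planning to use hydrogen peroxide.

Would peroxide have trouble here? It stalls when a cysteine pair is buried in a folded domain, and that is when copper is worth adding. This pair sits on an open linker where the oxidant can reach it, so I will use plain peroxide as planned. Copper would add a needless risk of side-chain damage, and a TCEP step would undo the very bond I want. I will keep the protein dilute to discourage dimers, remove the peroxide by size exclusion, and compare contour lengths with an untreated sample.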